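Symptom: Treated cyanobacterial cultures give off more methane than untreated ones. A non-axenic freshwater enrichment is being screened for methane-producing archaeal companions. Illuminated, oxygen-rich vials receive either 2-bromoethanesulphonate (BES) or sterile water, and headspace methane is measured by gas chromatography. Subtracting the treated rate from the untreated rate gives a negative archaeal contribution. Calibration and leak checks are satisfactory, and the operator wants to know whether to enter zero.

Likely cause: BES can increase methane production in oxygenated water without detectable methanogen activity. Photosynthetic bacteria are suspected, although the evidence is correlational. The subtraction yields eM − S, where eM is the methanogenesis inhibited and S is the additional net production caused by BES.

Action: Do not enter zero. Record the signed difference as the net BES effect. Assay mcrA and methanogen 16S rRNA genes and transcripts at the beginning and end, particularly in untreated vials. Finding none, with adequate detection limits, supports a minor archaeal role.

To investigate the increase, repeat both treatments in light, darkness and sterile filtrate, and add a high-light treatment. Compare first-day slopes with two-sided tests. Higher transcript levels of the pigment reductases DPOR and COR, relative to recA, warn that phototrophs are responding.

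Also recheck: Earlier cultures scored negative because their rates matched need the same molecular assays. Stimulation could have replaced the methane lost through inhibition, even with fully effective BES. The response varies, so one batch cannot supply a correction for another.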